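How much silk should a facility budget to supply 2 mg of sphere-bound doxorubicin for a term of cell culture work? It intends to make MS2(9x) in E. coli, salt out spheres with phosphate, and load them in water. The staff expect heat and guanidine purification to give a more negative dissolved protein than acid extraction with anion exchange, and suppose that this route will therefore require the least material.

Carrying a drug mass D takes a sphere mass M = D/L, where L is loading. Assuming that all drug leaving solution enters the spheres, conservation of mass gives L = (C₀ − C)V/m. Here C₀ and C are the initial and supernatant concentrations, V is volume, and m is the sphere mass tested.

The staff's shortcut further assumes that the charge ranking survives assembly, and that step fails. Acid-purified silk, although less negative when dissolved, makes spheres about twice as negative with roughly 1.7 times the loading. M therefore falls by about 40%, though each new batch needs its own L.

Screen the acid stock by A260/A280, since nucleic acid would also bind drug and contribute to L. If it is present, try nuclease and clear the fragments first. Combine 10 mg/ml silk with ten volumes of 2 M potassium phosphate (pH 8) for 2 hours at room temperature, and dialyze overnight against water. Load overnight with m = 1 mg, V = 1 ml and C₀ = 25 µg/ml.

With L in µg/mg, budget for 2,000/L milligrams of acid-route spheres, plus handling losses.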